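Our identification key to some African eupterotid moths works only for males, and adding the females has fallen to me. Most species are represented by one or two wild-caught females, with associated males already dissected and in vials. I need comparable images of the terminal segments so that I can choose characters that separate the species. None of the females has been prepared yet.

My first thought was to clean and extend the whole batch, then photograph it. But that could build my own handling into the key. Mimallonid females can carry loose setae, seemingly from their mates, in pouches alongside the papillae anales, and most may spill during extension. If these moths do likewise, "hairy pocket" versus "bare pocket" could be a false character. This is an untested precaution based on scant evidence, so I'll let each specimen serve as its own check.

First I'll go through the males, disturbing them as little as possible and photographing any stout, detached setae in the vial fluid, in membranous pockets or at the valve bases. The females get different tools and fresh dishes of dilute ethanol after maceration.

Then comes the part that matters most. **Each female gets publication-quality dorsal and ventral focus stacks while submerged and retracted, before any brushing, pressing or rinsing out.** I'll lift away only scales that hide the view, and log each pouch's position and fullness by the moth's own left and right.

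Watching through the microscope, I'll coax the soft segments out with slow rearward brush strokes, putting whatever emerges into labeled microvials, one per side. Repeating the views will expose any losses and show the pouches against the apophyses posteriores. Females with no pouches or lodged material can proceed routinely from there.

Cleaning, light staining and final photographs come last, with care for any sacs attached to the apophyses. I'll keep preparations in glycerol with their contents, and figure both states wherever they differ.

I'll check the length, thickness and shape of saved setae against both sexes, and search the pouch lining for sockets. For the key I'll score the walls of both pouches, since uneven filling can mimic asymmetry. Matching setae won't confirm my pairing of the sexes, and an empty pouch won't mean that a female never mated.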